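A palmitate-linked oligonucleotide in plasma comes off a sizing column at 60–80 kDa, just where albumin does. Yet I read that the peak can remain when albumin is absent, possibly because scarcer proteins of similar size grip the drug's backbone. What I take from this is that a size window admits everything that fits, however obvious one candidate seems.

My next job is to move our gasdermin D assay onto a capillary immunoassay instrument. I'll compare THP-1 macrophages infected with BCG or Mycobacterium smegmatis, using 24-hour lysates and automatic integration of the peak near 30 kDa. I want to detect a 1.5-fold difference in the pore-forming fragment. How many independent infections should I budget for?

Any replicate calculation assumes that this window holds one species. If it holds two, repetition only makes their sum more precise. My integration window is the albumin-sized peak, and the pore-forming fragment is the obvious candidate. I could overestimate it, and mistake a change in its neighbour for a change in activation.

On gels, mycobacteria-infected THP-1 lysates can show two bands at 30–32 kDa. Both react with two different antibodies, and only the upper matches the pore-forming fragment. I don't know whether the capillary separates them, so a pilot comes first.

I'll treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. This reference and the infected lysates will go both through the instrument and onto one 12% Bis-Tris gel. If the capillary merges bands that the gel resolves, I'll stay with gels. Either way, I'll calculate replicates from the variance of the reference-matched species alone.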